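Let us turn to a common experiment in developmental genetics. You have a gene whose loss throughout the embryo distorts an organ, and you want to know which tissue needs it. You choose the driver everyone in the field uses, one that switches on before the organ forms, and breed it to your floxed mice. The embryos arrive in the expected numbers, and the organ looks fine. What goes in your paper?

A normal organ can arise in two ways. The tissue may manage without the gene, or it may still have enough of it. Cre efficiency depends on the pairing of driver and allele, so an early start guarantees little. With secreted products especially, spared cells can cover for their neighbors. That is how a standard driver can miss a whole phenotype that a later driver reveals.

So begin by measuring loss in the target cells while the structure forms. Sort them, or use an in situ probe within the floxed exon. A glowing reporter speaks only for its own locus. In flox/flox tissue, deleting a fraction p of alleles makes between max(0, 2p − 1) and p of the cells null. Ninety percent deletion therefore leaves a working copy in 10 to 20 percent of cells.

Then repeat with an independent driver, even a later one, and include Cre-only controls. If deletion is incomplete, consider a flox/null design.

Let the global knockout guide your measurements. For a branching organ, score angles and normalized spacing of identified branches. Examine several stages, focus on structures made after each driver starts, and report the fraction of embryos affected.

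Should the drivers disagree, compare their efficiencies and expression domains. The second might also delete in another tissue. Different labs have had mixed outcomes here, and neither early nor late drivers are generally better, so check your own lines.

Now, the paper. With one unvalidated driver, say that you detected no defect in that genotype at those stages, and that a requirement is not excluded. Save "dispensable" for verified, timely, near-complete loss, preferably with two drivers agreeing, and only for the traits and stages you examined. Once loss is established, a second driver matters less, and combined deletions can test whether a paralog or neighboring tissue compensates.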